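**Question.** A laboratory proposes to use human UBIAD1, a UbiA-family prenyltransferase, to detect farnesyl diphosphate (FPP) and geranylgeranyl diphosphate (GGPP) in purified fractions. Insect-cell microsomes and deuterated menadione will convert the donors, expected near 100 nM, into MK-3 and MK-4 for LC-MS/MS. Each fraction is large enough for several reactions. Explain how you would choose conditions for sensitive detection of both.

**Model answer.** One enzyme is being asked to perform two reactions. These need not share an optimum, because changing the substrate can change the response to a cofactor. A single conventional buffer may therefore buy sensitivity for one analyte at the other's expense.

Here the family's customary magnesium could cause GGPP-containing fractions to be missed. Empirically, added Mg²⁺ stimulates the microsomal FPP reaction up to 30 mM but inhibits the GGPP reaction, which is fastest unsupplemented. Laboratories disagree, so this needs local verification.

I would start with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, and test each donor standard at 0, 0.1, 1, 10 and 30 mM MgCl₂. I would then split each fraction, assaying and calibrating each donor at its own optimum, and recheck magnesium and pH whenever the enzyme preparation changes.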